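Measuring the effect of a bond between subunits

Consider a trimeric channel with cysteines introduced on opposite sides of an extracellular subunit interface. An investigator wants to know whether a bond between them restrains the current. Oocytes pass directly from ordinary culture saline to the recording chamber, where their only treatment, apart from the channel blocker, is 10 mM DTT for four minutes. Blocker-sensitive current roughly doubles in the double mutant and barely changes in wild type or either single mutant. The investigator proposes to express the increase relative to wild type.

The proposed comparison is appropriate. Wild type becomes a misleading reference when peroxide is used to form a link and also attacks an unpaired engineered cysteine. That reaction can cause a loss of current that DTT does not reverse, inflating the apparent effect of linking. These oocytes received no oxidant, so their response contains no such contribution. An increase on reduction that is confined to the double mutant suggests that the pair bonded spontaneously.

For each cell, divide the blocker-sensitive current after DTT by the current before it to obtain R. The fold increase attributable to reduction is then R_double / R_wildtype. To express the starting current as inhibition relative to the reduced state, calculate 1 − R_wildtype / R_double. A doubling against an unchanged wild type means that the bonds had been suppressing about half of the current.

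This value describes the whole cell. The effect on an individual channel also depends on the proportions bonded before and after DTT, which these recordings do not establish.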